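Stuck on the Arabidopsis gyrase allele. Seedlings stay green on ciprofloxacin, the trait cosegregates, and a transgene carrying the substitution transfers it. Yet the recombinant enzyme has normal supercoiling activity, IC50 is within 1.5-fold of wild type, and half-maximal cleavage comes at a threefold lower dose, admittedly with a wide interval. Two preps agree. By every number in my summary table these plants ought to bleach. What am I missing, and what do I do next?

My table is probably missing maximum cleavage. Quinolones kill mainly through trapped complexes, and neither supercoiling IC50 nor half-maximal dose measures how many form. A low plateau could explain both the green seedlings and the wide interval.

I'll replot the existing gels as percentage linear DNA per lane, background subtracted and without normalising. Then I'll repeat the titration beside wild type at matched active enzyme, stopping with SDS and proteinase K.

If the plateaus match, I'll test whether mutant complexes reseal faster after drug dilution or EDTA. If those match too, I'll check that my assay uses the chloroplast GyrB partner, then compare gyrase levels and trapped complexes in seedlings. The genetics is strong, so I'm keeping the allele.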